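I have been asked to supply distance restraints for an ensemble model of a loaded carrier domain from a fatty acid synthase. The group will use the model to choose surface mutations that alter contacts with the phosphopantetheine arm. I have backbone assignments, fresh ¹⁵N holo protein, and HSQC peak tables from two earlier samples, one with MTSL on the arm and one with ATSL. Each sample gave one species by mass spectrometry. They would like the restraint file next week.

The mutations depend on the distances, and the distances depend on a reference whose arm behaves like the MTSL arm. I cannot assume that of ATSL. Its different head group can restrict the arm into two long-lived states, probably docked on the surface, and split the very peaks I need. Both states would have the same mass. If the table lists just one component, my intensity ratio could be about twice its true value. The restraint would be too long, and we could overlook a real contact.

Reduced MTSL differs from the radical by one hydrogen atom, so I will obtain both data sets from one new sample.

1. I will record a holo HSQC for comparison.
2. I will label reductant-free protein with tenfold excess MTSL for 16 hours at 20 °C, remove free label by size exclusion, and confirm the mass.
3. I will collect all paramagnetic data first, including amide proton R₂ with delays near 0, 8, 16 and 24 ms, adjusted to the decay.
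4. I will add fivefold excess ascorbic acid from a 200 mM stock to that tube and wait two hours at 25 °C. DTT and TCEP would detach the label, so I cannot substitute them.
5. I will recheck the pH, confirm that bleached peaks have returned and stopped growing, and repeat the measurements.
6. I will count peaks against holo and calculate Δδ = √(0.5ΔδH² + 0.1ΔδN²). I want small shifts, and I will reject any reference with doubling.
7. I will derive restraints from Γ₂ = R₂(paramagnetic) − R₂(reduced).

Bleached peaks will count only as transient approaches within roughly 10 Å. I will also flag amides within about 12 Å of the attachment serine, which even a freely swinging arm can broaden.

The evidence against ATSL is narrow. If our domain cannot tolerate ascorbate, I can use ATSL, provided its full spectrum passes the same checks.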